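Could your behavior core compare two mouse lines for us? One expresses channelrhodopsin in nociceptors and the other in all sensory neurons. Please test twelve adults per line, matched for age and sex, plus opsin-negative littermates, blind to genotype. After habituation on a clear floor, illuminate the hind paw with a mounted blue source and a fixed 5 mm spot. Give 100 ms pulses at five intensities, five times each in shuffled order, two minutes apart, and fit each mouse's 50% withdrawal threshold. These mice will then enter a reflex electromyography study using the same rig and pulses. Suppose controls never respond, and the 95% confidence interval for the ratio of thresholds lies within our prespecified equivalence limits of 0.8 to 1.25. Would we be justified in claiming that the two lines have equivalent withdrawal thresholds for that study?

Blue light can warm skin, and a mouse can flinch at a visible flash, so a withdrawal need not come from channelrhodopsin. Either effect could pull the two lines toward a common threshold. However, opsin-negative littermates receive the same light and never respond, which makes both explanations unlikely. The mounted source and fixed spot limit variation in dose, blinding protects the scoring, and shuffled pulses two minutes apart keep sensitization from tracking intensity.

A coarse intensity series could also manufacture agreement. If every mouse responded at the dimmest setting, the lines would look alike however much their thresholds differed. But such data would not support a fitted 50% point, and the individual curves would show the problem plainly. Five trials per intensity do make each estimate noisy, yet that noise enters the variation among mice and widens the interval, making equivalence harder to demonstrate. An entire 95% interval inside prespecified limits is positive evidence of similarity.

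The more substantial question is whether equal thresholds could conceal different physiology. They could. One line recruits touch afferents along with nociceptors, opsin expression may differ, and a 100 ms pulse allows repeated firing and summation. With much briefer pulses or a smaller spot, the lines might separate. That would matter if the result were carried over to another stimulus or offered as evidence of identical circuits. Here, though, the same mice will receive the same pulses on the same rig. Whatever mixture of fibres sets the threshold in this test will be driven again in the electromyography study. Differences in reflex latency or amplitude remain possible, and the claim does not deny them.

On the stated outcome, the claim is justified with the confidence that the interval conveys, and no additional experiment is needed. The lines can be reported as having equivalent 50% withdrawal thresholds, within a ratio of 0.8 to 1.25, for 100 ms pulses and a 5 mm spot on this rig, and the study can proceed.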